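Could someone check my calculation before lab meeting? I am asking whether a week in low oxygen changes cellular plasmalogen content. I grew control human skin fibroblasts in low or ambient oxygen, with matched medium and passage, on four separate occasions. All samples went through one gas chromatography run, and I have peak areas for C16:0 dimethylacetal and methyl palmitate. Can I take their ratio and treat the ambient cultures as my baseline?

Yes, you can. An untreated baseline would mislead in the IHH hepatocyte line, which lacks the import receptor PEX7 and is already short of plasmalogens. HepG2 stocks can also run very low. You used control skin fibroblasts, which are the appropriate normal reference, so carry on as planned. Divide the dimethylacetal area by the methyl palmitate area for every sample. Then divide each low-oxygen ratio by its matched ambient ratio. Average the logarithms of those four fold changes, calculate a t-based confidence interval, and back-transform for your slide.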